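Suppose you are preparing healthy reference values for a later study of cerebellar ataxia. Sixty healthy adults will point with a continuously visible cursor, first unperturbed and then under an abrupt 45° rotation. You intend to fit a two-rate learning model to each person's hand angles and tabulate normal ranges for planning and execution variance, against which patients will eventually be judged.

**1. Why might the standard fit give misleading ranges?**

It holds noise constant, whereas residual variance rises during training. Group-mean lag-one autocovariance also rises at abrupt onset. That favors growing planning noise, which persists into the next movement, over execution noise, which prompts an opposite correction. Expect a constant fit with equal fast and slow planning variances to give about half again as much execution variance as one whose fast planning noise scales with the fast state.

**2. How should you obtain the estimates?**

Give both states a constant planning variance s², then add one parameter, κ, so that the fast variance becomes s² + κ²(m² + P). Propagate the fast state's mean m and variance P from the model and rotation schedule alone, never from filter estimates conditioned on movements.

Compute the likelihood with a generalized Kalman filter, letting execution noise enter both output and state update. It works, though it has no proven edge over the standard filter. Verify it against the likelihood from the full output covariance matrix. If you fit the fraction of execution noise that learners discount, leave it out of individual norms, since it is unreliable person by person.

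Alongside AIC, compute residual variance and lag-one autocovariance in 21-trial moving windows, average over participants, and overlay each model's predictions.

**3. Is this sure to produce correct reference values?**

No. If the scaling is right, error in execution variance falls by roughly 40%, but planning variance still comes out low. The noise might also follow recent error, and the pattern is unconfirmed in patients, who will need their own check.

Let the healthy group's onset curves decide. Keep constant noise if it predicts both, and vary execution noise if variance climbs while autocovariance drops. If both climb, build the ranges with varying planning noise, reporting them under both fast-state and error scaling.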